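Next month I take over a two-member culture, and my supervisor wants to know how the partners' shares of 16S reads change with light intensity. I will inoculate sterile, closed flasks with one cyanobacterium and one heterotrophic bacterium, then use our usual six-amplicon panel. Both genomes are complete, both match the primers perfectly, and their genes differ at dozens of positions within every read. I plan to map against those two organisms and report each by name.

Could a read fit both partners equally well? Ties like that arise when candidates are identical across the sequenced bases, which is why six regions still leave most entries of an unclustered database in groups. My flasks hold only two candidates, both amplify, and every read spans dozens of differences between them. Nothing here needs grouping, and ordinary mapping answers the question. I will assign each read to the better-matching partner, total the counts for each flask, and plot the two named organisms' read shares against light intensity.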